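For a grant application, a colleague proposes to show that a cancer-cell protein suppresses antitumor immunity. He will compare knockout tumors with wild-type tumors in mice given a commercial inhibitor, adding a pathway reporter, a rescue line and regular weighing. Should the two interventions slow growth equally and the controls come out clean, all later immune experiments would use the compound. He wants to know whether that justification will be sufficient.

The proposal tests whether the compound acts through its target, but leaves its immune mechanism untested. Acriflavine shows why that matters. In subcutaneous Lewis lung carcinoma, it satisfies knockout and rescue controls, spares body weight and slows growth as much as Ago2 deletion. Even so, its tumors hold fewer leukocytes where knockouts hold more, and it remains effective in hosts where the lack of T and B cells erases the knockout's benefit.

Evidence across labs is mixed, and that example cannot predict how his compound will behave. His first aim should therefore include a direct check. He should quantify CD45+ cells per milligram in vehicle, inhibitor and knockout tumors collected side by side. Treatment day five and about day 17 after implantation are reasonable starting dates. He should also run inhibitor against vehicle, and knockout against wild type, in both immune-intact and Rag2-deficient animals.

The application should commit to the compound only if infiltration shifts the same way and reliance on adaptive immunity matches. Failing either, the later aims should use the knockout.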